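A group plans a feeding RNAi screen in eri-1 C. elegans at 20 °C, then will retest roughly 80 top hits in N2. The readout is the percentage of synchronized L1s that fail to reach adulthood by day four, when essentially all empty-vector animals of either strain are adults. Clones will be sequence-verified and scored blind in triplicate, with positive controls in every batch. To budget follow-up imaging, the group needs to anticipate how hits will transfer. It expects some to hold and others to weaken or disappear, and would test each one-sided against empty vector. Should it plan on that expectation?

Loss of eri-1 makes worms more responsive to RNAi, so moving to N2 will tend to reduce knockdown. How much that matters depends on the gene. Where modest depletion is enough to stall development, or feeding RNAi is already very effective, the phenotype should persist. Where arrest needs deep depletion, or depends on a tissue that responds poorly, it may weaken or vanish. Picking the top 80 pushes in the same direction, because the highest scores include some favourable noise that won't recur. Both considerations support a mixture of retained and diminished hits, although neither tells you the proportions.

A few clones could score higher in N2, through variation or a real interaction with the background. That wouldn't undermine the one-sided test, because the comparison is with empty vector, and a stronger phenotype still lies in the tested direction. The only thing the test gives up is detecting fewer failures than in the control. Since essentially all control animals are adults by day four, there is no room for such an effect in this readout.

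A difference in baseline growth could have confused the transfer, but both strains reach adulthood by the scoring day. The temperature-sensitive sterility of eri-1 is also no obstacle, since you are working at 20 °C and scoring the development of the plated animals themselves. Sequence verification takes care of misidentified clones, positive controls would expose a batch with failed induction, and blind triplicate scoring limits the influence of expectation and of a single odd plate.

A hit that disappears in N2 may still be a real developmental gene that was insufficiently knocked down, but the expectation already allows for that, and the retest itself will supply the number of clones worth imaging in N2. A separate pilot would only deliver a rougher version of the same number.

Yes, the group should plan on some hits holding and others weakening or disappearing, and test them one-sided against empty vector as proposed.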